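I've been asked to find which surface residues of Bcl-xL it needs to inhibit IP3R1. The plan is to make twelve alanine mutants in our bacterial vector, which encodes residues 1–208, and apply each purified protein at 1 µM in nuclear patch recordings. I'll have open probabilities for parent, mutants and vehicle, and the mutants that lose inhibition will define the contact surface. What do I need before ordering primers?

I need a parent that inhibits, and this one won't. Without its membrane anchor, residues 209–233, Bcl-xL has no detectable effect on IP3R1 at 1 µM, where the whole protein works. My mutants would have no inhibition to lose. Melting curves wouldn't alert me, since the short protein is the more stable one, and the activity of purified anchorless Bcl-2 doesn't carry over.

So I'll start from residues 1–233. Bacteria sometimes clip the tail, which ordinary gels and N-terminal tags miss, and a clipped mutant could pass for a contact mutant. Every preparation therefore gets an intact mass.

I'll also check membrane activity by titrating 8–500 nM against dye-loaded liposomes with 100 nM Bax and 20 nM cBid, normalizing to release without Bcl-xL. The parent should halve release at roughly 20 nM.

Then I'll patch both parents beside vehicle, at matched doses and submaximal IP3. Higher doses of the short one might work, so I won't call it inactive without trying them. The mutants go into the full-length backbone.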